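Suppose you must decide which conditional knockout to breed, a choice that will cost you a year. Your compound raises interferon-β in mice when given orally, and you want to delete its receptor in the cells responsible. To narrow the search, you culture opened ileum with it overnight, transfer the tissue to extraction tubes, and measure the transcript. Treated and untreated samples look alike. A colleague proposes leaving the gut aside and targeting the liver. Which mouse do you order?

You order neither yet, because you may have poured the responding cells away. By morning, cultured ileum has dropped villi into the liquid, complete with their epithelium and immune cells. Those fragments can be strongly induced while the wall shows nothing, and normal reference genes won't alert you.

So repeat the culture, pairing treated and control segments from one mouse, patch-bearing with patch-bearing and patch-free with patch-free. There is some evidence, though thin, that villi respond better when their segment includes a Peyer's patch, and this lets you check.

Now, here is the essential step. On ice, gather all the liquid through a wide-bore tip, along with gentle rinses of the segment and well. Centrifuge it cold, starting with five minutes at 500 × g, and make sure in a practice run that villi come down. Lyse that pellet at once, by itself. Extract wall and patches separately, and compute 2^−ΔΔCq for each against its own control.

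If the villi respond, identify the responding cell type within them before choosing your knockout. If nothing responds, check earlier times and compound activity before abandoning the gut.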